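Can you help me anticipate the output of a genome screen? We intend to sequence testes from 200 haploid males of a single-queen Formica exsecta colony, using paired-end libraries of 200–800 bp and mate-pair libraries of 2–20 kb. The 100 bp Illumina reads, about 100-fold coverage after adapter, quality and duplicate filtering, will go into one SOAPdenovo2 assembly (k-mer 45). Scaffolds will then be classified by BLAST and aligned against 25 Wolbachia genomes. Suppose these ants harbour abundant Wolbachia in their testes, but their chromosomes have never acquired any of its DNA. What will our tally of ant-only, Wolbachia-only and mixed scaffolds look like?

Let's draw two separate sources of DNA going into the assembler: a few hundred megabases of ant chromosomes and roughly 1.3 Mb of Wolbachia. To get a mixed scaffold, we need something to bridge them.

Could that happen while contigs are built? With a k-mer of 45, we need an essentially exact shared stretch of about that length. Ant and bacterial DNA will rarely provide one outside simple repeats, and those usually create branches where contigs stop. We should expect very few such joins.

Scaffolding is the more credible route, because mate-pair preparation can ligate unrelated fragments, and abundant Wolbachia will supply many ant-bacterium pairs. But a join needs several consistent links between the same contigs. Random chimeras are scattered across the ant genome, duplicate filtering removes their PCR copies, and true neighbours generally have far more support. We might get an occasional error around short or repetitive contigs, but a large mixed class would need recurrent false links, which we have little reason to expect.

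We could also misclassify an ant scaffold because a conserved gene or ankyrin repeat resembles a Wolbachia sequence. Those matches should generally be short or divergent, with better insect hits, whereas real resident Wolbachia sequence should give long, strong nucleotide alignments to the references.

So our tally should be overwhelmingly ant-only, probably thousands of scaffolds or more, with a separate Wolbachia-only set and zero to a handful of mixed scaffolds. As a rough estimate, the Wolbachia set will contain tens to a few hundred scaffolds totalling 1 to 1.5 Mb if one strain dominates, with more fragmentation if several coexist. Any mixed scaffold would be an artefact under our premise, typically joined across a gap of Ns, with a change in coverage and no convincing reads spanning the junction.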